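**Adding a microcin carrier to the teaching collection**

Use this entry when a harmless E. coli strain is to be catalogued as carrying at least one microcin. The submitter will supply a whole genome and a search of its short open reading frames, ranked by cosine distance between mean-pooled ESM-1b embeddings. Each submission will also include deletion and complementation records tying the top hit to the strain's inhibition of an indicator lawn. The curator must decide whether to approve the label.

1. **Read the claim on the label.** A cosine search of this type can push a true microcin below fifth place, whichever other microcin serves as the query. That matters when someone wants to call a genome negative or list everything in it. Labs disagree in their results here, so for those jobs you would check that known members are retrieved from a whole genome, and rank by Manhattan or Euclidean distance on unnormalized vectors. This label claims only one microcin, and its gene comes with bench confirmation, so cosine is sufficient.

2. **Record how the search was run.** Note the assembly version, the queries and the extraction settings, normally 30–150 residues in all six frames. These details let a later curator find the same hit.

3. **Accept the ranking as submitted.** The score is 1 − (q·x)/(‖q‖‖x‖) for query vector q and candidate vector x, with the smallest value first. Another metric might reorder the list or bring up further candidates, but it could not undo the evidence for this one.

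4. **Match the hit to the bench records.** Compare its coordinates and strand with those of the gene that was deleted and restored. Inhibition should disappear with the deletion and return with complementation. This step carries the most weight, because it supports the hit without relying on any embedding.

5. **Annotate the locus.** Note any double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and a neighboring exporter. Many close embedding matches lack these features, so they help students see why this gene is classed as a microcin.

6. **Approve the entry.** File the cosine output with the bench records, and catalogue the strain as carrying at least one microcin, without repeating the search.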